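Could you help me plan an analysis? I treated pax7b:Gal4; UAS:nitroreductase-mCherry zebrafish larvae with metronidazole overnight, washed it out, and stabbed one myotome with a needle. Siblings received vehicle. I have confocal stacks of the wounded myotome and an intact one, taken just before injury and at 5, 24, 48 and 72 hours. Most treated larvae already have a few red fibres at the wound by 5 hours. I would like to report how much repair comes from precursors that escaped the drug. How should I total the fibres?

Keep those early fibres out of your total, because they may never have fused with a labelled precursor. Ablated cells probably release mCherry that enters injured fibres and briefly turns them red. This needs both ablation and injury, so subtracting either control will not remove it.

Follow each fibre through your stacks at matched settings, and sort it by its history.

1. If it was red before the stab, record it as previously labelled.
2. If it turned red by 5 hours, only at a treated wound, and then faded, record probable uptake.
3. If it gained lasting red from about one to two days, count it as candidate repair. Take the exact window from vehicle larvae with similar wounds.

Total only the third group, and report both exclusions. When true repair is scarce, even a few extra fibres understate the effect of ablation. For doubtful cases, film further larvae every ten minutes and look for a mononucleate cell merging as its label spreads.

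Measure escape separately by counting intact mononucleate precursors against vehicle, omitting fast, debris-laden phagocytes. Check an independent reporter for unlabelled survivors.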